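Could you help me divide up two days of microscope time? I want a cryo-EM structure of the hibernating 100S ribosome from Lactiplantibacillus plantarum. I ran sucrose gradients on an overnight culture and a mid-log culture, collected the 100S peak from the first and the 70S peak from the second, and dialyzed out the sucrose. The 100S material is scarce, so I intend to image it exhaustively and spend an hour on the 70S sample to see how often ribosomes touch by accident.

Screen both dialyzed samples before you divide the time, because your 70S tube may supply many of the dimers you need.

Your organism has long-form hibernation promoting factor (HPF), which is itself a stable dimer. A single ribosome carrying it sediments at 70S with one binding domain to spare, and can probably capture a vacant ribosome after collection. Even mid-log material can therefore look as dimer-rich as the 100S peak. Calling those pairs accidental would discount real particles. To measure accidental contact, use a strain lacking HPF or its C-terminal dimerization domain.

If screening shows plentiful pairs, collect a full dataset from each sample and proceed as follows.

1. Count dimers (D) and monomers (M) by hand on a subset of each. The fraction of ribosomes in dimers is 2D/(2D+M), which describes the grid and may not reflect the cell.
2. Check your automated picker against those annotations. A dimer has little mass in the middle, so picks drift off center, and 2D and 3D classification may leave monomers behind. Pick manually if that happens.
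3. Verify that the pairs share a reproducible 30S–30S contact. Allow for conformations tens of degrees apart.
4. Classify dimers from both samples together, with source labels attached. Pool them if the sources mix across classes.
5. Refine with a soft mask on one ribosome or subunit, since motion between the partners blurs a whole-dimer map.

To find out whether the pairs exist before freezing, run some dialyzed 70S material on another gradient and look for a new 100S peak. Test it for HPF by immunoblot or mass spectrometry too. The mechanism is inferred, and the evidence covers only one species and protocol, so let your own counts set the schedule.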